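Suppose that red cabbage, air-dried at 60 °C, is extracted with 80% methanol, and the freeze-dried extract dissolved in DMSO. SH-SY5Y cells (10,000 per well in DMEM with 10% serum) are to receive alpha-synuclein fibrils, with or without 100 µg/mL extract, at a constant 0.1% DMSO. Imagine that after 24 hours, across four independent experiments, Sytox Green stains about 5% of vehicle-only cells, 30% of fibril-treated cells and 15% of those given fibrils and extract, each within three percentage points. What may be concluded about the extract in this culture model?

Fibrils raise the stained fraction from 5% to 30%, and the extract brings it back to 15%. That removes 15 of the 25 percentage points attributable to fibrils, or about 60%, which is well beyond the variation you describe. DMSO is matched, so it cannot explain the difference.

A crude extract at 100 µg/mL might be somewhat toxic itself, and you have no extract-only group. However, additional killing would raise Sytox staining and so understate protection. To produce a false benefit, the extract would have to make about half the dead cells detach or disintegrate uncounted, or substantially change the total cell number. Nothing here suggests that, and it is much less likely than a real reduction in death. Extract-only wells would help show whether any of the remaining 15% is due to the extract.

The cabbage pigments could also absorb some excitation or emission light. Yet anthocyanins are a small fraction of a crude extract, probably giving a few micromolar in the well, and I would roughly estimate their absorbance over that short path in the hundredths. Sytox-positive nuclei are very bright, and you are reporting a fraction of stained cells, so slight dimming would not turn half the positives into negatives.

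You may conclude that this extract, at 100 µg/mL, partly protects SH-SY5Y cells against fibril-induced death, measured as loss of membrane integrity at 24 hours, reducing the excess by about 60%. The experiment does not identify the active compounds or show whether they act on the fibrils, their uptake or the cells' response, and the conclusion applies to this dose and time in this culture model.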